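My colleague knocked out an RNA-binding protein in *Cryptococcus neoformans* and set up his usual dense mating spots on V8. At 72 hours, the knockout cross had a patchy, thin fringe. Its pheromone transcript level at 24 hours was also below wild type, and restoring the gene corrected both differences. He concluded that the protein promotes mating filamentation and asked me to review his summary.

The rescue shows that the gene is responsible, but neither measurement establishes its direction. A cross freed from a repressor can filament by about 8 hours, pass its pheromone peak early, and then show both low transcript at 24 hours and a poor fringe. His observations all came late enough to fit either explanation.

I recommended diluting equal mixtures of the partners to matched counts and tilting them across slides thinly coated with V8. He should keep these moist at 26°C under the same lighting, look at about 8–9 hours while wild type is nearly bare, and return at 18 and 44 hours. The main score should be filaments per microcolony in similarly sparse interior fields. An earlier start with higher scores would indicate repression, whereas a delay with lower scores would support his claim. Earlier RNA samples and an overexpression strain would test either reading.

This reversal has not appeared consistently across labs, so he should check it with spots alongside. Meanwhile, his summary should describe the thin fringe and leave the protein's role open.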